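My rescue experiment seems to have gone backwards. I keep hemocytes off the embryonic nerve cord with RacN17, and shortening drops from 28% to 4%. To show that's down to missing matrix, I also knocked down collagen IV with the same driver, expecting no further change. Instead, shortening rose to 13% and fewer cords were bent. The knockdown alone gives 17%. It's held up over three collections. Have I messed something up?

Probably not. My best bet is real suppression. Hemocytes trapped by RacN17 keep depositing collagen IV in the head, and that misplaced matrix appears to deform the cord and block shortening beyond the effect of missing matrix. The knockdown would relieve this, giving straighter cords and shortening closer to the 17% of the knockdown alone.

You still need to rule out GAL4 dilution: adding a second UAS construct can reduce RacN17 expression, letting some hemocytes reach the cord. Three collections make chance unlikely, but would reproduce a dilution effect just as faithfully.

The quickest check is to count hemocytes on the cord in RacN17 and double embryos, using your existing images if they're labeled. More in the double would suggest that the migration block has weakened. Then cross RacN17 to a neutral construct, such as UAS-luciferase RNAi, ideally in the same vector and landing site as your collagen hairpin. If that also gives about 13%, dilution is your answer, and you should match UAS numbers across all genotypes. A second driver copy or raising everything at 29°C can restore the block. Also confirm that the double stock still carries RacN17 and that you're excluding balancer embryos. Plot individual embryos, since a mixture of genotypes near 4% and 17% could average 13%.

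If the matched control stays near 4% and hemocytes are equally stuck in the double, that supports suppression. Compare collagen IV across all four genotypes, looking for an anterior buildup with RacN17 that shrinks in the double. An antibody or Viking-GFP will do. Then confirm with an independent hairpin, ideally against the other chain (vkg or Cg25C).

Either way, the drop from 28% to 17% already supports a role for hemocyte collagen IV. Showing that collagen on the cord is reduced, and that its level tracks shortening, would make the case more directly. Your 4% probably overstates the need for hemocytes, so measure that by removing them, for example with srp[AS], and confirm that none remain in the head. Score gut herniation and bent or severed cords, and analyze those embryos separately, since their lengths also reflect damage.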